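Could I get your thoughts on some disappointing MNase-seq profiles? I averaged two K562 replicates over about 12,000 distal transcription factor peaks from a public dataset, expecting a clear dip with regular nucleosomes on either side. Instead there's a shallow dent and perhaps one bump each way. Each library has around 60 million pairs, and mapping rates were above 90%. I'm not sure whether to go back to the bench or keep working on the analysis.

Stay with the analysis for now. Sixty million pairs per library is ample for an average over 12,000 sites, and the likeliest problem is how those sites are centred. Peak centres can miss the bound position by tens of bases, enough to blur a repeat of about 190 bp.

The quickest test is to run the same pipeline on a few thousand strong K562 CTCF sites from ENCODE, centred on the motif and oriented by strand. Good libraries should show a clear gap with at least five nucleosomes on each side.

If CTCF looks sharp, your libraries are fine, and I'd work through these in order:

- Recentre your peaks. Use FIMO or HOMER to find the best motif within about 50 bp of each summit, flip minus-strand sites, and set aside peaks without a motif, which often reflect indirect binding.
- Separate strong sites from weak ones. Plot quartiles of ChIP signal and keep sites that overlap K562 DNase or ATAC peaks. Check that the peaks came from K562 and use the same genome build.
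- Look for mixed patterns. Many factors have an ordered array on just one side, or gaps of varying width, which cancel in an average. A heatmap over 1 kb either side, clustered into four to six groups, should reveal this.

If CTCF is also blurred, check the signal you're plotting. Use midpoints of 130 to 180 bp fragments with 10 to 20 bp smoothing, because full coverage broadens peaks and short factor-protected fragments fill the dip. In light, unfixed digests, bound CTCF or REST sites can yield nearly nucleosome-sized fragments that fill it too. This varies between protocols, so plot fragment length against distance from the motif, and try 162 to 188 bp if a central cluster reaches into your window. Then inspect each replicate's insert sizes. You want a mode near 147 to 165 bp, and a library dominated by fragments below 130 bp suggests overdigestion.

I'd return to the bench only if CTCF stays poor after that, titrating to about 70 to 80% mononucleosomes. Otherwise, a modest dip with one or two flanking nucleosomes may be the right answer, since few factors organise chromatin as strongly as CTCF.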